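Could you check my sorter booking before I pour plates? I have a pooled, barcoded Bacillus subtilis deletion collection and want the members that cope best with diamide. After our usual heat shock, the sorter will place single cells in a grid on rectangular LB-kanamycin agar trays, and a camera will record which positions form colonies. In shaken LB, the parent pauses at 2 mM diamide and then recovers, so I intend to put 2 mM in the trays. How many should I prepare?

Book a small dose pilot first, because 2 mM could leave every tray blank. Diamide can prevent colonies at levels that broth cultures survive easily. The likely reason is that a population uses it up through reaction with thiols, while a sorted cell faces a supply continually renewed by diffusion.

1. Pour fresh trays at 0, 50, 100, 200, 300 and 400 µM, protecting the diamide from heat and light.
2. Use the intended heat shock, kanamycin and grid spacing. Include enough positions to catch uncommon survivors, plus a kanamycin-resistant reference with parental tolerance.
3. Image at 16, 24 and 40 hours. Choose a dose that leaves distinct colonies without weak background growth. Around 200 µM is plausible, but a twofold error either way can spoil selection, and sorted cells may need less.
4. If only the diamide-free trays grow, reduce the dose.

Then divide the number of candidates you want by the pilot's colonies per tray to get your tray count. Recover candidates without diamide and retest each against the parent in broth, since many will prove ordinary.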